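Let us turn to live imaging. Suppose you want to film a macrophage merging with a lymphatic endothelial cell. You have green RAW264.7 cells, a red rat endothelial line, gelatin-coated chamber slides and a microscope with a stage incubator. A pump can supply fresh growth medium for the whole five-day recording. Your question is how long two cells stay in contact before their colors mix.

What fills that chamber largely decides whether you have anything to film. Supply serum-rich medium and you will record thriving cells that hardly ever fuse. So give them one night in 5% serum to settle, wash three times, and record in serum-free, low-glucose DMEM containing 1% bovine serum albumin, without growth factors. Over five days, you can expect upwards of ten times as many two-colored cells. Keep one chamber in 10% serum for comparison. Because starved cells can die and be eaten, count only cells with shared cytoplasm and multiple intact nuclei.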